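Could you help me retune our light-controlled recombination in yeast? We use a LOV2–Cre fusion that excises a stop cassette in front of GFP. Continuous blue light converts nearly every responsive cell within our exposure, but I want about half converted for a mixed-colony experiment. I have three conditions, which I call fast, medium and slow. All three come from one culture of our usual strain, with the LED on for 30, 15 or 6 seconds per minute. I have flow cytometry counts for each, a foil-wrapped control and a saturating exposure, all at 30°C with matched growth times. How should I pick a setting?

You can treat this as an ordinary light-dose calibration. Retuning becomes risky when it involves mutating LOV2 to change its recovery, because such mutations can raise dark activity or abolish switching. Evidence for that is limited and varies among labs, so each new mutant needs checking beside its parent. Your three conditions contain the same protein and differ only in LED timing. Your one dark control therefore serves them all, and there are no variants to screen.

1. Take the GFP-positive fraction in the wrapped sample as the baseline and the saturated fraction as the ceiling.

2. Calculate induction for each setting as (light − dark)/(ceiling − dark), and report the dark fraction alongside it.

3. Plot the total GFP-positive fraction against seconds of light per minute, since your target is half of all cells. Interpolate between the settings that bracket 50%. If all three overshoot, shorten the exposure.

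4. Confirm the chosen setting in independent cultures, keeping temperature, intensity and growth time the same.

You do not need to fit deactivation rates to make this choice.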